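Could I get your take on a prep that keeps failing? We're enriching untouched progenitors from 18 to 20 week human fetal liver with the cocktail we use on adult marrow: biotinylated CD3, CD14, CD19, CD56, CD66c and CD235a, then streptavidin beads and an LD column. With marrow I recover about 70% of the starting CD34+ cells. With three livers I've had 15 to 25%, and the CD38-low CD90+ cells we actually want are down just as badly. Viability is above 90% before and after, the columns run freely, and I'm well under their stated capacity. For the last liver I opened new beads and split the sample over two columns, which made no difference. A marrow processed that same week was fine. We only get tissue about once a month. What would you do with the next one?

My best bet is that the CD66c antibody is removing your progenitors, so I'd plan to leave it out. In adult marrow it mainly marks the granulocyte lineage, but in fetal liver at this age it is broadly expressed on CD34+ cells. That would explain why only your livers fail. How much of your CD38-low CD90+ population it catches needs checking with your clone. Don't substitute CD33, which is also broadly expressed. CD235a is my next suspect, through low expression or erythroid fragments stuck to progenitors.

Before committing the next liver, stain small Fc-blocked aliquots with each biotinylated antibody separately, followed by fluorescent streptavidin, alongside CD34, CD38, CD90 and a viability dye. Include the full cocktail and a streptavidin-only control, and look for which antibody shifts the CD34+ CD38-low CD90+ cells. Even dim binding matters, as LD columns retain weakly labeled cells. If you have frozen unfractionated cells, do this now.

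Then compare small depletions using the full cocktail and the cocktail minus CD66c and any other antibody that stains your targets. Flush out the retained cells too, and count absolute target numbers in the input and both fractions. Targets moving from the retained fraction into the flow-through confirm the cause, and you can process the bulk that way the same day.

If recovery stays poor, use CD235a alone, provided it spares the targets, and accept lower purity. CD34 positive selection is the dependable fallback if you can give up untouched cells. Either way, freeze several aliquots of starting material so the next test needn't wait a month.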